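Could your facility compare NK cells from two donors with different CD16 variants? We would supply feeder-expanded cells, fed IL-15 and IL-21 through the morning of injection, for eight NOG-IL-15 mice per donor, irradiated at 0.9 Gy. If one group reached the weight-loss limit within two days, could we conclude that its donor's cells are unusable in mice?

Your test begins the moment stimulation ends, and cells don't reset that quickly. A cancer line kept in low serum, for instance, can fail to form colonies even when returned to full serum, though nobody knows why. Your NK cells would probably still be activated, and such cells can cause acute weight loss that differs greatly between donors. You might abandon a usable donor over a preparation effect.

Please wash both cultures and withhold all cytokines for the final two days, extending toward four if needed and viability allows. This can prevent the loss without lowering engraftment. As other labs report mixed outcomes, send unrested aliquots too. We will pilot both preparations against irradiation-only mice, weighing daily.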